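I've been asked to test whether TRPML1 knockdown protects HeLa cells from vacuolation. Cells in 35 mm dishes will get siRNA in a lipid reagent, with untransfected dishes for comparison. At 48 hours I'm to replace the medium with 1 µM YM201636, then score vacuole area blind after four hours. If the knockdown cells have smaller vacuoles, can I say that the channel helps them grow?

My groups differ in what has been in the dish, as well as in their biology. When only one group carries leftovers from preparation, anything those leftovers do to the treatment will pass for a biological difference.

Only my knockdown dishes will hold transfection reagent, and YM201636 can readily precipitate in its presence. Nobody has established why, or how much is lost, and two days' waiting isn't known to help. Those cells could simply get less drug, which I would report as protection. Seeing some vacuoles wouldn't reassure me, because a tenth of my dose already produces mild ones.

So the single medium change goes. I'll warm at least 8 mL of complete medium per dish, wash every dish three times with 2 mL, and add drug diluted in unused medium. I'll search for crystals after dosing and before scoring, against a transfected vehicle control. I'll also include mock-transfected cells, which should vacuolate as strongly as untransfected ones. If they fall short, or crystals appear, I'll repeat with extra washes at the same dose.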